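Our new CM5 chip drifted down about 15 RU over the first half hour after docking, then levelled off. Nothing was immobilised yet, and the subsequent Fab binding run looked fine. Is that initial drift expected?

Yes, that's expected. A new CM5 chip drifts a little as its dextran layer hydrates and equilibrates with the buffer and instrument temperature, and 15 RU over half an hour is small. Since it levelled off and the Fab run looked fine, there's nothing to fix or repeat.

Next time, let the chip reach room temperature before opening it, prime after docking, and allow about half an hour of buffer flow so that it settles before you start.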